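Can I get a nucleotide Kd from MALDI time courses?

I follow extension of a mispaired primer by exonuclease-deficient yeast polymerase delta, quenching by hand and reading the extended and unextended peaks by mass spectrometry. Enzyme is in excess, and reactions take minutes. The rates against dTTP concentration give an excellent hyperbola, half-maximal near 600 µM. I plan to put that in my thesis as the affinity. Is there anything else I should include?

List it as Km for now. Your spectrometer counts product, so it cannot tell you when the active site fills. Even where nucleotide leaves much faster than it reacts, the net Kd can be a quarter or a tenth of the kinetic midpoint. One explanation, so far only inferred from fitting in a different system, is that a loosely bound extra nucleotide stimulates incorporation.

To find out, you need a binding signal, such as a fingers fluorophore that leaves activity and fidelity intact. Load the enzyme with excess dideoxy-ended DNA and add dTTP from low micromolar upward. Fit the net Kd after dilution and inner-filter corrections.

Cross-check by stopped-flow, keeping free magnesium steady. Fit kobs = kclose[dTTP]/(Kground + [dTTP]) + kopen, then calculate net Kd = Kground/(1 + kclose/kopen). Confirm kopen using excess unlabelled enzyme on extendable DNA as a trap.

Run your normal primer too, since removing the hydroxyl could cause part of any discrepancy. Then fit those traces and matching MALDI time courses together, invoking activation only if nothing simpler works. Give Kground, net Kd and Km their own columns.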